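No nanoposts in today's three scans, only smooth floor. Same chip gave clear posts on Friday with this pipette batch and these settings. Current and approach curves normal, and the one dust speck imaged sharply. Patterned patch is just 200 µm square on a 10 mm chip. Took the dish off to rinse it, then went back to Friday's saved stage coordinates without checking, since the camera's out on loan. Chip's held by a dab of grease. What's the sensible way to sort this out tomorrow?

You're almost certainly off the patch. Reseating the dish or nudging the chip on its grease could easily shift it 200 µm, and the sharp dust speck says the imaging is fine.

Borrow a loupe or USB microscope and light the chip from a low angle, as the patch may glint or show colour. Note its offset from a chip corner, or take that from the design, then position the pipette from that corner while well retracted.

Failing that, spiral out from Friday's coordinates in 150 µm steps, taking small scans wide enough to span several posts. Keep Friday's hop height and retract between moves.

Once you find it, mark the dish's orientation and save the corner coordinates too. Only suspect damage if the patch itself proves bare.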